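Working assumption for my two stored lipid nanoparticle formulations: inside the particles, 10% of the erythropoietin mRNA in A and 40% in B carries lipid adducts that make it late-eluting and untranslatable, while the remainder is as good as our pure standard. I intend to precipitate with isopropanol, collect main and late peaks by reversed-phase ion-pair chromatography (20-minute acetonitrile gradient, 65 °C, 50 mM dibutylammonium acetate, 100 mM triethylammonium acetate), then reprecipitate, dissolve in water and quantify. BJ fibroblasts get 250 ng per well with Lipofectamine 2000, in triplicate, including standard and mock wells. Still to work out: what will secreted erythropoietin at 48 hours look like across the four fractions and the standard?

I'm dosing equal masses after separation, so the 10% and 40% determine how much of each fraction I collect, while its composition determines expression. From 10 µg of RNA, A would give at most 1 µg of late material and B 4 µg. Triplicates need 750 ng, so I should start with several tens of micrograms to cover precipitation losses.

Could purification inactivate everything? The RNA spends at most about 20 minutes at 65 °C near neutral pH, without added magnesium. Halving its activity would require something approaching one break per molecule, and I expect only a small fraction of that. Acetonitrile unfolds RNA reversibly. The alkylammonium salts could compete with Lipofectamine or harm cells, but reprecipitation and washing remove most of them. Even 1 µL of residual eluent in 100 µL of redissolved RNA gives about 1.5 mM, falling to roughly tens of micromolar in the well. Counterions on 250 ng of RNA add less than a nanomole. Neither should matter much, and running some standard through the same procedure would confirm that.

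I also wonder about main-peak tailing into the late fractions. If 1% of the main peak spilled over, it would make up about 8% of A's late fraction but only 1.5% of B's. A dose near saturation could exaggerate that residual expression, but with reasonably resolved peaks it should remain far below the standard.

At 48 hours, I expect the main peaks from A and B to give similar, high erythropoietin levels, close to the pure standard. Both late fractions should be at or near mock, perhaps with a little more residual signal from A. B's main peak should be as potent per nanogram as A's, because the roughly 90% and 60% activities would apply only to unfractionated RNA.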